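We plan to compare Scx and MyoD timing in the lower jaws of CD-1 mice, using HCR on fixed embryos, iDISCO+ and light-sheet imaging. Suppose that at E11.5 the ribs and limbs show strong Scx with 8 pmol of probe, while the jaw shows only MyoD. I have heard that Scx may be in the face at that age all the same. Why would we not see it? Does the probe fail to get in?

What you heard is right. That workflow leaves the E11.5 jaw blank for Scx even with the probe doubled from 4 to 8 pmol, while unfixed, fresh-frozen sections viewed by confocal reveal low Scx in facial mesenchyme.

The reason is unsettled. Poor access in fixed, intact tissue is one candidate, but weak signal might also be lost during clearing or go undetected by the light sheet. The two procedures differ in fixation, sectioning, clearing and microscope, so the discrepancy can't be pinned on any one of them.

You can get the timing data without settling that. Freeze unfixed embryos in OCT, including E11.5, and cryosection the jaw. Run HCR for both genes on the slides and image them uncleared by confocal. Count faint signal only where it exceeds a no-probe slide at identical settings and lies within the lower jaw itself. If both genes are there at E11.5, report both onsets as at or before that stage by this method, and section younger embryos before you put either gene first.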